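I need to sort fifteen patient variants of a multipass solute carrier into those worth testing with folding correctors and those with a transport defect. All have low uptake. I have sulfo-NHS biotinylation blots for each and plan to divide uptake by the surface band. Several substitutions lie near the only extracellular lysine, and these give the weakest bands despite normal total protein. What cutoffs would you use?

Validate the denominator before choosing cutoffs. A substitution near that lysine could bury it or draw it into a salt bridge, reducing labeling without reducing delivery. You would then overestimate activity per surface molecule and send a transport-defective variant for corrector testing.

Model every variant and check that the lysine stays exposed, unpaired and away from the membrane. Also confirm that surface-localized wild type labels well above an ER-retained control. Predictions are uncertain, so measure doubtful variants independently.

Express them as C-terminal mCherry fusions with EGFP-CAAX, together with both controls. Collect confocal sections blind, with unchanging acquisition and threshold rules. For each cell, find what fraction of above-threshold EGFP intensity falls where mCherry also passes threshold, and average over separate transfections. Confirm with plasma membrane preparations blotted for the carrier, Na/K-ATPase for normalization, and an ER marker.

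Use broad categories, because overlap is not a validated fine scale. Variants resembling the retained control are corrector candidates. Those resembling wild type in both tests probably have impaired transport, even with faint biotin bands.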